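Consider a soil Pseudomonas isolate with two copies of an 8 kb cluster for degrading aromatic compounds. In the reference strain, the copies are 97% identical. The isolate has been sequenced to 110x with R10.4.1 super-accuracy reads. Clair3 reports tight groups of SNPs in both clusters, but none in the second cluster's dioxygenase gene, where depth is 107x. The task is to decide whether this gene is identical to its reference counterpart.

Rebuild each cluster from reads that extend well into its unique flanks, preferably on both sides. Count these reads, since a good read N50 does not guarantee enough of them. A de novo assembly spanning each cluster also serves.

This is necessary because long, variant-dense copies can attract each other's reads. The true allele is diluted and may go uncalled, while depth and neighbouring calls look sound.

Next, tabulate bases across both clusters with `samtools mpileup`, first using all reads and then only the anchored ones. Mixtures well above single-copy noise suggest mismapping, particularly if one allele matches the other cluster. They should disappear in the anchored set. If they persist, consider a third copy or a mixed culture.

Repeat the calling with Medaka and the matching basecaller model. Its advantage here is only sparsely documented, so verify new calls against the anchored reads. Agreement among other callers means little, as most share the weakness.

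Declare identity only if the copy-specific consensus matches the reference. Without that support, report the gene as unresolved, with no variants called.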